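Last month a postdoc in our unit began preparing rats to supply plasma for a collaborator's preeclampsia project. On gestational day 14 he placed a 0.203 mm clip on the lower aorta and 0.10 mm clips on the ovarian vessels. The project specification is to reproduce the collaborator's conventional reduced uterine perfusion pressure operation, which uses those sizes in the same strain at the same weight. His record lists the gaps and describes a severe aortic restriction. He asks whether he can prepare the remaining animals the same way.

Yes, he can. Clip size becomes a problem when an experiment requires a moderate, specified fall in aortic flow and someone chooses the customary gap believing that it delivers about 40%. On placement, gaps of 0.20–0.23 mm come close to occlusion, with flow losses of roughly 85% or more. An experiment needing an acute 35–40% fall would start near 0.43 mm and be calibrated with a flow probe.

His specification, however, is to reproduce the conventional operation, and his record already calls the restriction severe. Nothing in the project depends on a moderate flow reduction. Widening the clip would change the model and might alter the hypertension, making his plasma less comparable with the collaborator's material.

He should keep the 0.203 mm aortic gap and the ovarian clips, match the collaborator's clip design and timing, and run shams as usual. Routine follow-up should cover blood pressure, fetal survival and hindlimb function, since this operation causes substantial fetal loss and occasional paraplegia. His description can stand as written.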